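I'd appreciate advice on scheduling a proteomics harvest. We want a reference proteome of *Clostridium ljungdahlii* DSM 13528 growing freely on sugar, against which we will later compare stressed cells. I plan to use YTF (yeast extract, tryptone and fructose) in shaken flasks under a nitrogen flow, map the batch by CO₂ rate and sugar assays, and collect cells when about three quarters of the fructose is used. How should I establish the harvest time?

Fix the medium before choosing the time. In plain YTF, this strain becomes short of iron, and its metabolic rate plateaus while fructose is still available. Harvesting by sugar consumption could therefore give you iron-limited cells as your unstressed reference, affecting every later comparison. Agreement between replicates would not reveal it.

1. Use 5 g/L fructose at 37°C without pH control, and include ammonium iron(II) sulfate hexahydrate at 8 mg/L. This provides 20 µM iron(II), enough to remove the plateau entirely, which 10 µM is not.
2. Verify this with your own ingredient lots by seeding two supplemented and two plain flasks from one active preculture. Measure CO₂ rate, OD, pH and fructose through to the end.
3. Sample the supplemented flasks more often, since they will finish in around half the time.
4. On their curves, locate the exponential stretch after the brief early dip and before the sharp fall at sugar exhaustion.

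Harvest within that stretch while the CO₂ rate is still climbing, and use the same supplemented medium for the stress experiments.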